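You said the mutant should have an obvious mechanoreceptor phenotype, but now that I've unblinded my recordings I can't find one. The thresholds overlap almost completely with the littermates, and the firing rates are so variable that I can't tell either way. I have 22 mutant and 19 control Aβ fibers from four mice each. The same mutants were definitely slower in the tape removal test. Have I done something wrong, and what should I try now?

Nothing here suggests you did anything wrong, and predicting an obvious phenotype was too strong. My best bet is that any deficit lies in one fiber subtype or in responses to movement, both of which pooled Aβ thresholds can miss. With four mice per group, the variable firing rates are inconclusive.

I would consider these possibilities, in order:

- Pooling may be hiding the effect. Separate rapidly and slowly adapting fibers, count ramp and hold spikes separately, and plot them against stimulus strength for each mouse. Mixing those types could explain much of your variability.
- The stimulus may not test what has changed. Try ramps of fixed amplitude across a wide range of velocities, plus vibration at roughly 5 to 200 Hz, measuring first spike latency and the amplitude needed for entrainment. If your thresholds came from von Frey filaments, a shift could hide between neighboring filaments, so in slowly adapting fibers also measure the force at the first spike during a slow force ramp.
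- Affected fibers may be missing from your sample. A mechanical search only finds those that still respond, so search electrically and count the Aβ units without a mechanical receptive field. Staining the end organs would reveal lost endings.
- The deficit may lie elsewhere. Tape removal also depends on other afferents, spinal processing, movement and motivation. If you have videos, score time to first notice separately from time spent removing. Late detection favors a sensory problem, while slow removal after prompt detection favors a motor one.

Start with the reanalysis and videos, since they cost no animals. Check also that you recorded from the skin type you taped, because saphenous recordings from hairy skin would miss a Meissner corpuscle defect in the pads.

Treat anything you find now as exploratory, and use it to choose one subtype and one endpoint for a new blinded cohort. Six to eight mice per genotype is a reasonable starting estimate, refined using your observed variance, with mouse as a random effect in the analysis. If that cohort looks normal with tight confidence intervals, turn to D-hair afferents and central processing, ideally with a sensory neuron specific knockout.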